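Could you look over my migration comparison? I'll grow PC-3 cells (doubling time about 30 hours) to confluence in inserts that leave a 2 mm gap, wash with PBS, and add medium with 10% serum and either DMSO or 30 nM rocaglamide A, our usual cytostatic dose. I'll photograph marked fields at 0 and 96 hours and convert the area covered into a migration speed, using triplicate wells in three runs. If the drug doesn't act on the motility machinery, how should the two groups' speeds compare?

The final number comes from covered area, which can be supplied by cells crawling in, spreading, or being born in and behind the advancing edge. The photographs cannot separate these sources, and the calculation labels them all migration.

Division is a large source here. Ninety-six hours is 3.2 doublings, allowing up to roughly ninefold expansion in 10% serum. Crowding and medium depletion will reduce that, but cells at the edge have room to divide, and even one or two doublings would supply much of the coverage. Treated cells, at a deliberately cytostatic dose, lose this supply, so their sheet must thin as it advances. Any cells that die and detach during four days of translation inhibition subtract further area.

Information is also lost when area becomes speed. Each edge has 1 mm to travel, so an average of only about 10 µm per hour closes the gap by 96 hours. Controls could plausibly manage that, after which their calculated speed is capped. This would compress the difference, hiding it only if both groups closed.

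The treated group will therefore most likely appear slower even with entirely normal motility, and this design cannot attribute the difference to migration. Use a gap of about 500 µm and image repeatedly over 12–16 hours, taking the slope before closure. Alternatively, arrest division in both groups with a tolerated mitomycin C pretreatment, still keeping the assay short, and check cell counts and viability. Under those conditions, or by single-cell tracking, the speeds should be similar if motility is unaffected.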